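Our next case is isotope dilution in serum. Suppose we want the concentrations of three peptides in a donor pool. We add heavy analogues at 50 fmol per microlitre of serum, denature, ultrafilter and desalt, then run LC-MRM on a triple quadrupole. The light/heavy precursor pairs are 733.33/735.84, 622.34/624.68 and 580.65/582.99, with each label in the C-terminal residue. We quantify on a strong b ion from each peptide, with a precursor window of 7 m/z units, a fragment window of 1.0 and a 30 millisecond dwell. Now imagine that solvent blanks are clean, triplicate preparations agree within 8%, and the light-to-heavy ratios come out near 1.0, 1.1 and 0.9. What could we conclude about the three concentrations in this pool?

I'll follow a light peptide and its heavy partner from serum to detector. Once denaturation has mixed them, either can stick to the filter or be lost during desalting, but they should be lost in the same proportion. The ratio entering the instrument ought to be sound.

At the first quadrupole, the pairs are separated by 2.51, 2.34 and 2.34 m/z units. A window 7 units wide reaches about 3.5 to either side of its centre, so whether I select light or heavy, both get through. That could still work if the fragments were distinguishable.

In the collision cell, though, a b ion keeps the N-terminal part of the peptide, and the labelled C-terminal residue is left behind. Both precursors give exactly the same b ion. The 1.0 fragment window cannot separate identical masses, and chromatography will not help because the partners essentially coelute. Each channel therefore records light plus heavy, and I am dividing that sum by itself.

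How much does that matter? With nearly complete overlap, endogenous peptide at a tenth of the spike, at ten times the spike or absent altogether would give a ratio near one. Small transmission differences and noise can account for 0.9 and 1.1. Solvent blanks contain nothing to cross between channels, and triplicates would agree well because the artefact is reproducible.

I cannot infer any of the three concentrations, and the tempting values of 50, 55 and 45 fmol per microlitre are unsupported. I would reacquire using y ions that retain the label and a precursor window of about 0.7, then inject heavy-only and light-only standards to confirm that the channels are separate before calibrating. Under the present settings, I expect the heavy standard alone to give a ratio near one.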